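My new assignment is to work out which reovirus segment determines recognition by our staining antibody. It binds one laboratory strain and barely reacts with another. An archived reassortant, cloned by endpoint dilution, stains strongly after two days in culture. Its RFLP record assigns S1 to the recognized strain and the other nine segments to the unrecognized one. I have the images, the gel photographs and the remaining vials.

S1 is my candidate, but those gels sample very few sites. A dilution well can have several founders, and RFLP can miss a sizeable share of a second segment version, as well as amino acid changes.

Two things matter most. I need all ten segments sequenced from the vial used for staining, alongside our parents, checking raw reads for both alleles at successive distinguishing positions. I also need several fresh plaque isolates, each typed and stained. If they differ, I should suspect a mixed vial.

Known parental mixtures will give me a detection limit per segment. With an additive signal, I would ask whether f = (observed − low)/(high − low), using linear parental values and the observation's lower confidence bound, clearly exceeds that limit. Here, growth and saturated staining could let a much rarer population light up the culture, so that calculation cannot reassure me.

Finally, I will list mutations and check independent and reciprocal reassortants from the archive, since sibling plaques share inherited changes. S1 stays provisional until staining follows it through verified clones.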